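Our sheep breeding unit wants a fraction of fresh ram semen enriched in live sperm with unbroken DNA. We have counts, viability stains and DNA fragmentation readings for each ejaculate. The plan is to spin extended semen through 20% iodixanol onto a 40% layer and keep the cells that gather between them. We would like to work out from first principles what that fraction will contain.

First find a density that lies between the intact and the damaged sperm, because only that boundary can separate them.

A cell's velocity is proportional to its density minus that of the medium. An interface therefore gathers everything denser than the upper layer and lighter than the lower one. In stallions, good sperm mostly lie between 20% and 30% iodixanol, and dead or fragmented sperm between 30% and 40%. A 20%/40% interface catches both. At 30% (1.163 g/ml), they travel in opposite directions.

Those boundaries are not established for rams, so derive your own:

1. Spin semen over single layers of 20–60%. Take the lowest concentration at which passage levels off as your cushion.
2. Test lighter layers to find one that floats intact sperm while damaged ones sink, and a still lighter one through which intact sperm sink.
3. Suspend semen at the separating density, between the cushion and the lightest layer.
4. Try 1,000 × g for 20 minutes and collect the upper interface.

Compare fragmentation, viability, motility and morphology in every band with unprocessed semen. Damage should accumulate on the cushion.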